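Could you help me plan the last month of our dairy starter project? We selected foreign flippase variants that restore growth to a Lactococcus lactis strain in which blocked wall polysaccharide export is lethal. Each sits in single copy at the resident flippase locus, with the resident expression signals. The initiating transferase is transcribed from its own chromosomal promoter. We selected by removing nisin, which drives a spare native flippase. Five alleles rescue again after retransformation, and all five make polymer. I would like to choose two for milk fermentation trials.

You can go ahead with choosing among these five. I first checked how pathway entry was controlled, because hits obtained with an inducible initiating enzyme often fail under native control, even when the selection strain's polymer output looks almost normal. Your transferase uses its own promoter, and your variants are already at their final dosage. They have met the demand that matters, so you do not need another test background.

Start by deleting the nisin-controlled spare from all five strains. This excludes rescue by leaky expression and gives you the strains you would actually use. Verify each deletion and resequence the variant.

Next, grow independent cultures beside the wild type. Measure growth rate and polysaccharide per cell mass, and inspect colony size and cell shape. A viable strain can still have reduced export, so let these measurements set the ranking.

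Take the two closest to wild type into milk, with the original starter as the control. You can describe every allele that still supports growth and polymer production after the deletion as working at native pathway expression.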